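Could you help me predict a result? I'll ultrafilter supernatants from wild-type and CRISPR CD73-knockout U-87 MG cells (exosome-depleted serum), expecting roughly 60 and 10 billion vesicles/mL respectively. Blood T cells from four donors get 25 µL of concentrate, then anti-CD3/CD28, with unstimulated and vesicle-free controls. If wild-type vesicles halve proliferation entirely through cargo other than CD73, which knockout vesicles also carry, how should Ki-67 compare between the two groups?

Ultrafiltration concentrates both supernatants without equalizing their vesicle counts. With the same concentration factor and recovery, 25 µL of knockout material delivers one sixth of the wild-type dose. That would be harmless only if suppression were already saturated at the lower dose, which is unlikely when the full dose merely halves proliferation.

The filter also retains serum proteins and soluble tumour factors, which could suppress T cells independently. Under your assumption that vesicle cargo explains the effect, these should be minor, though identically concentrated unconditioned medium is a useful control for the serum contribution.

Expect Ki-67 to be clearly higher with knockout vesicles, even though CD73 contributes nothing. Setting the stimulated vesicle-free control to 100%, wild-type should give about 50% and knockout roughly 85 to 92%, assuming a simple saturating or linear dose response and that Ki-67 tracks proliferation. This would look deceptively like rescue by CD73 loss.

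Count particles after concentration and give equal numbers per T cell in equal volumes, ideally across a titration. Wild-type concentrate diluted sixfold should match undiluted knockout concentrate, and at matched doses the two groups should show similar Ki-67.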